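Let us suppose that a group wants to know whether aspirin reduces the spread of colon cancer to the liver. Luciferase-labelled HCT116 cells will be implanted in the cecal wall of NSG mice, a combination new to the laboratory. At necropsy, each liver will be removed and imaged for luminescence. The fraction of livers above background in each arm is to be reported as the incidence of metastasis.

A liver is counted only if it contains tumor and that tumor is detected. Let p be the true incidence and s the chance that an affected liver gives a signal. Ignoring false positives, the expected glowing fraction is q = sp.

The observed difference between arms is then s₀p₀ − s₁p₁. If both values of s are small, a real benefit nearly disappears. If treatment merely shrinks lesions and lowers s₁, it can appear to prevent them. Light alone cannot separate s from p.

Low detection does occur. For A673 Ewing sarcoma grown in the muscle of BALB/c nude mice, imaging misses microscopic lung metastases that sections reveal in around half of untreated animals. Results vary among laboratories, and it is an open question whether these livers behave similarly. The group therefore needs a second readout that does not depend on light.

1. Establish that the cells are luminescent.
2. Image the livers of roughly ten untreated mice, then fix and section all of them for hematoxylin and eosin staining. Sectioning only bright livers would make s appear to be one.
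3. If dark livers hold tumor, s is below one, so adopt histology as the endpoint. Stain the deposits for luciferase, and relabel the cells before further imaging if it is absent.
4. If the methods agree and several livers are positive, retain imaging. Spot-check dark livers in both arms, since s₁ need not equal s₀.
5. Sections sample only part of an organ, so cut more if all are negative or a bright liver shows nothing. If both methods remain wholly negative, reassess the model.

For a histological endpoint, let a be the group's own control incidence, b the target incidence and m their mean. The normal approximation, at 80% power and two-sided 5% significance, gives

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)²

per arm. Run the paired readouts first, and let them decide the endpoint for the aspirin experiment.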